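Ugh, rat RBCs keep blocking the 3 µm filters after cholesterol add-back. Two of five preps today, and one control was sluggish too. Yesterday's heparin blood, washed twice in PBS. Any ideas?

My bet is platelet and white cell clumps from day-old heparin blood, since a control was slow too and two washes won't clear them. Use same-day blood, preferably in EDTA, pass it through a small cellulose column or leukocyte filter, and resuspend in filtered PBS with 5 mM glucose and 0.1% albumin.

Next suspect is the add-back, through precipitate or overloading. Filter the complex at 0.22 µm just before use, wash three times afterwards, and shorten loading if cholesterol overshoots baseline.

To tell them apart, check a wet mount of a blocked prep and run cell-free, incubated add-back solution through a 3 µm filter. Clumps implicate the blood, while a slow blank means precipitate. If you see shrunken, spiky cells instead, remake the PBS at about 300 mOsm/kg and pH 7.4.

If only add-back preps stay slow after all that, compare their rim cholesterol domains with controls by live mCherry-D4 imaging. These can stay missing despite restored cholesterol in human cells, though rats may differ.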